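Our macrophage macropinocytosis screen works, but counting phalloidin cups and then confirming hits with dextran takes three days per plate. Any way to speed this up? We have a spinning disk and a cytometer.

Make dextran uptake on the cytometer your primary screen, and image cups only for the hits. Uptake is the result you care about, since cups can form without closing, and a 96-well plate should take about half a day once the cells are ready.

Seed around 50,000 cells per well the day before, pretreat as usual, and add 70 kDa fluorescent dextran at about 0.5 mg/mL for 30 minutes at 37 °C. Tetramethylrhodamine is a better label than FITC, which dims in acidic compartments. Stop on ice, wash three times with cold PBS, and lift the cells with cold PBS containing 5 mM EDTA, or Accutase if they cling. Add a viability dye and record median fluorescence from 2,000 to 5,000 live singlets. Plates not treated for tissue culture make lifting much easier.

On every plate, include vehicle, no dextran and an inhibitor such as 25 to 50 µM EIPA, and measure surface binding on a separate plate kept on ice. Macrophages also take up dextran through the mannose receptor, so check once whether mannan reduces your signal. Read hit compounds without dextran too, to catch any that fluoresce.

If your cytometer lacks a plate loader or the cells lift poorly, use the spinning disk instead. Pulse with lysine-fixable dextran in glass-bottom plates, wash, fix in 4% formaldehyde, and add Hoechst and a whole-cell stain without detergent. Acquire four to nine fields per well automatically at 20x or 40x, then let CellProfiler measure dextran per cell. This also gives you vesicle size and cell counts. If you specifically want compounds that alter cup formation, keep phalloidin in the primary screen and train a classifier on your scored images.

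Before switching, rerun one plate with known hits and check that the controls separate well, ideally with a Z′ near 0.5 or above. Stagger dextran addition and stopping in the same order, because a few minutes' difference matters in a short pulse.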